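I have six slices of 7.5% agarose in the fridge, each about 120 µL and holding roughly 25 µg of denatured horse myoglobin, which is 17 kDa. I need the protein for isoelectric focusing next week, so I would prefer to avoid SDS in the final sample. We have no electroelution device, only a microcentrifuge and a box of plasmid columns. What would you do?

Those columns will work, provided you reduce the sample before melting it. An unmodified DNA extraction tends to strand protein on the silica, possibly through oxidative crosslinking.

Give each slice 1,200 µL of 7.5 M NaI and 480 µL of 3.75 M NaCl. You will have 1.8 mL at 5 M NaI, 1 M NaCl and 0.5% agarose. Now dissolve 18 mg of fresh DTT in it, making 1%. Since myoglobin is small, setting the pH a little below 5 should improve binding somewhat. Apply heat only until the mixture clears, pass it through in several loads, and wash with absolute ethanol, never the kit's diluted wash.

For focusing, elute with 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT at pH 8.5. This releases somewhat less than SDS would, while plain Tris fails. The DTT in this eluent cannot replace the earlier dose.

Support for the thiol step is thin, and its benefit may vary by protein. Spend two slices comparing its presence and absence, running equal shares of flow-through, rinse and eluate. Desalt the flow-through first.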